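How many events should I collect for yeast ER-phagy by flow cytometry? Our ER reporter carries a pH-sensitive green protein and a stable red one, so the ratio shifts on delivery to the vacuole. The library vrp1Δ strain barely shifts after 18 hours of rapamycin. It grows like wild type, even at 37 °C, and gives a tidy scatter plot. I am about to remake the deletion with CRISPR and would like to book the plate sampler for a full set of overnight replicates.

Hold the booking, because survival will probably limit you more than event count. Loss of Vrp1 normally causes a severe actin-patch defect and temperature sensitivity. Your stock is healthier than it should be and may have gained a suppressor during passage. Expect the remake to be sick and to tolerate overnight rapamycin poorly.

Dead cells lose their pH gradients, so their ratio no longer reports delivery. Collecting more events and gating on a few survivors just gives you a selected population.

1. Spot the library strain, parent and new knockouts at 25 and 37 °C. If only the new ones fail at 37 °C, plan from them. This suggests suppression without proving it.

2. Measure their dead fraction early and late in treatment, using a dye compatible with your reporter. I am extrapolating from qualitative evidence on other patch mutants, so keep your endpoint if they survive.

3. If they die, give Vrp1 an auxin-inducible degron, or test the pathway by inhibiting Arp2/3. Start with 250 µM auxin or 250 µM CK-666 for 90 minutes, confirm loss of protein or function, and add 200 ng/mL rapamycin.

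4. Read early as well, because acute inhibition can also kill overnight. Little ER is degraded within a few hours, so move to a microscope and score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Expect about a threefold rise in controls and less with a defect. Include vehicle and auxin-treated cells lacking the degron.

5. Overlap shows only an early step. Save the cytometer for milder mutants such as myo5Δ at 16 hours, and confirm degradation on a GFP-fusion blot as free GFP/(free + fused GFP), normalized to wild type.

6. Run Pho8Δ60 or GFP-Atg8 cleavage to make sure bulk autophagy still works before calling the defect selective.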